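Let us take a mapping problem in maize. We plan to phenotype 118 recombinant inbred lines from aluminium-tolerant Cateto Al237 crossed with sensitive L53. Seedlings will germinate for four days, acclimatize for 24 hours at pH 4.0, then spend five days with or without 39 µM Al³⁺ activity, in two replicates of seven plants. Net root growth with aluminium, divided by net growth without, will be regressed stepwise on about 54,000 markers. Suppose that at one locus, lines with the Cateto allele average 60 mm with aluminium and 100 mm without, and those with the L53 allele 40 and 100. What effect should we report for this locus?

Aluminium in acid solution injures the root tip and slows elongation, so we measure tolerance as the fraction of its normal growth that a line maintains under exposure. Using net growth removes the length that the root had reached before treatment, and dividing by the same line's growth without aluminium scales for its vigour. Because recombinant inbred lines are almost entirely homozygous, each marker sorts them into two classes, one with two Cateto alleles and one with two L53 alleles, and the regression estimates the difference between them.

Since control growth is the denominator, we might wonder whether a locus affecting ordinary root growth could pass for a tolerance locus. It could if, for example, both classes grew 40 mm in aluminium but one grew less in the control, giving it a higher ratio with no better growth under stress. That requires the classes to differ without aluminium, and here both average 100 mm. The whole 20 mm difference appears only when aluminium is present, so intrinsic growth does not explain this locus.

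We can therefore take the ratios at face value. Relative net root growth is 60/100, or 0.60, for the Cateto class and 40/100, or 0.40, for the L53 class. Put another way, aluminium inhibits growth by 40% in the first and 60% in the second. The fitted estimate may differ somewhat, since it uses each line's own ratio and adjusts for the other markers in the model.

We should report that the Cateto allele increases aluminium tolerance, raising relative net root growth by about 0.20, or 20 percentage points, between the homozygous classes. Expressed as the conventional additive effect, which is half that difference, this is +0.10 per Cateto allele.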